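## Ice lowers basal heat output in fat explants

During a long harvest for calorimetry, it is usual to keep dissected fat on ice to prevent rundown. In mouse brown and inguinal fat, however, six hours in iced DMEM lowers basal heat output. The mitochondrial preservation buffer BIOPS does not solve this: after six hours in iced BIOPS, expect brown fat to lose about half its basal output, despite equilibration in assay medium.

A strong agonist response is unsafe evidence that the baseline survived. Brown fat with a depressed baseline can still respond vigorously to isoproterenol, and a lower baseline inflates the fold change.

## Hold the tissue warm

Holding explants in DMEM at 37 °C largely preserves basal output in both depots, along with brown fat's agonist response.

1. Prepare high-glucose DMEM with GlutaMAX, HEPES and 1% BSA.
2. Cut and weigh pieces of about 4–22 mg for brown fat or 40–175 mg for inguinal fat.
3. Immerse them immediately and hold at 37 °C for up to six hours.
4. Load all samples together in DMEM, with medium-only blanks. Equilibrate for 30 minutes and stabilize for 15 minutes.
5. Record heat, subtract blanks and compare absolute output per gram within each depot.

## Why cold matters

Cold holding triggers the loss, but the mechanism is unknown. One possible explanation is that basal heat needs intact signaling and substrate supply, so protecting mitochondria is insufficient. Chilling might instead injure cells or mitochondria directly. Warm holding works either way.

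## Checking and limits

If your system differs or baselines stay low, split tissue between warm DMEM and ice for your longest planned wait, then compare basal heat per gram with fresh tissue in the same run. Use a condition that matches fresh tissue, and shorten the hold or stagger runs if warm tissue differs.

This guidance rests on interscapular brown and inguinal fat from young adult C57BL/6 mice, measured in the CalScreener. The effect in gonadal fat is unresolved. Brown fat's absolute stimulated output shows no detectable deficit after iced BIOPS, though that rests on one small comparison at a very high agonist dose. Brief chilling, room-temperature holding, longer holds, a dedicated warm recovery period, human tissue and respirometry are untested, so assume neither safety nor harm.

By default, hold mouse brown and inguinal explants for calorimetry in DMEM at 37 °C and load them within six hours.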